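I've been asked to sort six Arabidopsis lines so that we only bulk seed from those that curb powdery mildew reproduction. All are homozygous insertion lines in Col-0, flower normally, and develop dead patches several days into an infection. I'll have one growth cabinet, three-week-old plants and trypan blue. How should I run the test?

These plants react late, and I'd be discarding them on one reading. Anything slow passes for absent if the reading is timed for something quicker. Sulfonamide-resistant mutants of laboratory E. coli can grow so slowly under the drug that plates read at the customary two days suggest there are none.

My equivalent would be the usual sparse inoculation, counted per colony on day five. The fungus might still have entirely living tissue beneath it, and I'd throw out useful lines. Sparse inoculum can itself postpone lesions, so this sort of resistance probably depends on density too.

I'll therefore inoculate all lines with Col-0 at about 100 conidia/mm², checked on agar-coated coverslips, and count conidiophores per mm² on day seven, using ten plants each. A set at 1 conidium/mm² will provide the early comparison. I'll reject a line only if its lesions appeared well before harvest.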